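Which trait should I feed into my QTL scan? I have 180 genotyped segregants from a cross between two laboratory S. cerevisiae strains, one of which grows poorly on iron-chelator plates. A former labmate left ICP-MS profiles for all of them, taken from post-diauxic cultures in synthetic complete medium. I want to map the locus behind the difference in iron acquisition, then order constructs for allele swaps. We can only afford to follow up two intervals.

The natural first move is to map cellular iron, perhaps with zinc, manganese or cobalt as a backup. All of those scans could be flat even with a broken uptake allele segregating. In sufficient medium, such yeast can keep these metals and copper near normal while accumulating molybdenum. Map Mo, Fe and Cu as separate traits, since Fe or Cu does decrease in some settings.

Before buying constructs, I would do the following.

1. Establish that Mo is informative in your hands, because the Mo-only signature rests on a single screen. Check that the medium contained molybdate and that cellular Mo is quantifiable. Repeat your labmate's protocol on both parents, fet3, ftr1 and ctr1 deletions, and iron-limited wild type, looking at all three elements.

2. Assemble Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, adding Co and Cd if supplied. Aim for four cultures per segregant.

3. Adjust for biomass and plate, and calculate Z = (segregant value − reference median) / robust SD, using the healthy parent as reference. Flag Mo above 3.5 or either Fe or Cu below −3.5, then tune against your controls and false discovery rate. Use the continuous values for mapping.

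4. Compare the allele groups at each peak. Favor an interval where the sensitive parent's allele raises Mo alone or lowers Fe or Cu, and search it for copper-supply genes as well as iron genes. High Mo with reduced K and Mn points toward mitochondria, your main competing explanation. High Mo with reduced Mg, P and Co points toward the vacuolar ATPase.

5. Test segregants carrying each allele for chelator sensitivity, iron-regulon induction, and restoration of growth and Mo by iron or copper. Score glycerol growth with and without supplements, and note spent-medium pH.

Do those tests before spending money on a sulfate transporter under the peak. Mitochondrial or transcription variants can also produce a Mo-only peak, and many iron genes leave Mo unchanged, so a flat scan excludes little.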